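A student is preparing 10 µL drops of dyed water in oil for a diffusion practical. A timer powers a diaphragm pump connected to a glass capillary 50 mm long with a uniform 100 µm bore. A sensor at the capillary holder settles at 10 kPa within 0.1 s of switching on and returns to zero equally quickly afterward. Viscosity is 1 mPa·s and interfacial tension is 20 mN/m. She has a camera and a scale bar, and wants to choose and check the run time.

**Question 1. Can she estimate the run time from steady flow?**

Yes. Such estimates become misleading when a pulse lasts only milliseconds and ends while the pump is probably still pressurizing the tubing. In that regime, the smallest repeatable drop is best sought at maximum pressure and about 10 ms or less. Her sensor, however, shows steady pressure within 0.1 s, and passing 10 µL through this bore takes many seconds. Start-up is a negligible part of the dose, so she can keep her moderate pressure and use Poiseuille's law.

**Question 2. What time should she set?**

First, she confirms that liquid will emerge. With interfacial tension γ = 0.020 N/m and radius r = 50 µm, the capillary threshold is 2γ/r = 0.8 kPa, well below 10 kPa. The opposing pressure falls further as the drop grows, so she can neglect it in a first estimate.

Next, she calculates the flow from the pressure difference ΔP, viscosity η and length L:

Q = πr⁴ΔP/(8ηL) = π × (5 × 10⁻⁵)⁴ × 10,000/(8 × 0.001 × 0.050).

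This gives 4.9 × 10⁻¹⁰ m³/s, or 0.49 µL/s.

Finally, she divides volume by flow to obtain t = 10/0.49, or about 20 s. The pressure rise occupies only about 0.5% of that time, which supports the assumption of steady flow.

**Question 3. How should she check the setting?**

She should dispense several replicate doses at each of 15, 20 and 25 s and photograph them beside the scale. For spherical drops, V = πd³/6, so 10 µL corresponds to a diameter of about 2.67 mm. If a dose breaks into several drops, she adds their volumes, and if drops flatten, she weighs the doses instead. She then fits volume against time with an intercept, reads off the time for 10 µL, and confirms it with fresh doses. This check is worthwhile because a 5% error in bore radius changes the predicted flow by about 20%. A different capillary, liquid or pressure requires a new calibration.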